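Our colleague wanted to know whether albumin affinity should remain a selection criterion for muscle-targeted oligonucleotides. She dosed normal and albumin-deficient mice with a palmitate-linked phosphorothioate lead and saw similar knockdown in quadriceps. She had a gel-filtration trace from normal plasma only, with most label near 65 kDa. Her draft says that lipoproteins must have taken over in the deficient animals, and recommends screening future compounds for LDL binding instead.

The recommendation rests on a handover that she has not observed. Phosphorothioate backbones bind proteins themselves, and histidine-rich glycoprotein (HRG) binds tightly and is close to albumin in size. Without albumin, the lead could remain at 60–80 kDa. LDL also binds tightly, but its molar concentration is low.

Before changing the screen, she should measure Kd for the lead and its unconjugated parent against albumin, HRG, transferrin, HDL and LDL. For each carrier, she should calculate w = C/Kd, where C is binding-site concentration, and estimate its trace-level share as w/(1 + Σw). The deficient mice need their own concentrations, since other proteins can roughly double. She should then sum shares by elution window and run their plasma alongside free-probe and unconjugated controls.

Evidence for HRG as the substitute is thin, so depletion and add-back must decide, ideally also at dosing concentrations, where scarce carriers may saturate. Finally, preserved knockdown does not show that albumin is normally irrelevant, because another carrier may cover for it. The albumin criterion should stay for now.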